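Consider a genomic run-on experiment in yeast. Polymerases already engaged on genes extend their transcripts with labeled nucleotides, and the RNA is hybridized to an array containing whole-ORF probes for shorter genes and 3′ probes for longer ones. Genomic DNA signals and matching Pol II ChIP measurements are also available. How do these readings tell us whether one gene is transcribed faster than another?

Subtract the gap between the run-on and ChIP length curves, separately for each probe design.

Signal reflects transcription × probe response × labeling bias. Genomic DNA division cancels only probe response, so after taking log2, a length-dependent term remains added throughout each design. Removing the boundary step cannot cancel it.

ChIP lacks run-on labeling. Assuming its trend is real, z-scoring both log2 datasets and fitting lowess curves against length gives bias = run-on curve − ChIP curve.

Hence, corrected log2 rate = (run-on z − bias) × SD + mean, using the run-on log2 standard deviation and mean.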